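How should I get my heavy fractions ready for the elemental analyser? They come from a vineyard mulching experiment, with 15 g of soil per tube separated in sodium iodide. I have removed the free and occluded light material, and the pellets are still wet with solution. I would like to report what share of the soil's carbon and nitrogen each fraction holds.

Aspirate the liquid and dry the pellets at about 50 °C without washing. Rinsing seems tidy, but it frees organic matter from sodium-soaked soil, and three rounds may cost you a tenth or so of your total carbon.

Weigh each pellet, iodide and all, then grind it and keep it dry. Its percentage share is 100 × (measured concentration × salty pellet mass) / (bulk concentration × starting dry mass).

Run the iodide powder too, to verify that it adds neither C nor N, and arrange halogen trapping. Treat nitrogen shares cautiously, since recovery with iodide can be poor regardless.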